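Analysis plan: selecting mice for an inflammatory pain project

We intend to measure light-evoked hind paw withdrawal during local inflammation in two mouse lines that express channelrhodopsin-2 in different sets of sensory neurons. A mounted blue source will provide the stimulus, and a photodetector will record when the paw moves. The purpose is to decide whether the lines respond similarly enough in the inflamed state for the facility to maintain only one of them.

Agreement under brief pulses will not be sufficient. In uninjured mice, nociceptor and all-afferent ChR2 lines differ only modestly under pulses, but under slow ramps the former withdraw early and consistently while the latter are much later on some trials. Ramp responses during inflammation will be treated as unknown until measured.

A short pilot will fix peak intensity and spacing. Each mouse will receive five 100 ms pulses at each of five intensities to locate its 50% threshold, three pulses at each higher step, and seven 15 s ramps that end at withdrawal.

We will plot cumulative latency distributions for each waveform. Because averages hide trial-to-trial spread, each mouse will contribute both a median latency and a coefficient of variation (standard deviation divided by mean), calculated separately for ramps and each pulse intensity. The mouse will be the statistical unit.

We will retire a line only if confidence intervals for the differences in both measures fall within prespecified margins under both waveforms.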